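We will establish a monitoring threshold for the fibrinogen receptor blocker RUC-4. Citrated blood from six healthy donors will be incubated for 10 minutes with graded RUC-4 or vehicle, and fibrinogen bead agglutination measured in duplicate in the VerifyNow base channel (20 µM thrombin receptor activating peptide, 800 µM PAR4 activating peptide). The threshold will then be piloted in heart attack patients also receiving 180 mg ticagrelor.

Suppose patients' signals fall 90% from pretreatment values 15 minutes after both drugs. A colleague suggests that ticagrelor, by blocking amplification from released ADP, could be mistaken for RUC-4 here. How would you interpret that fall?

I'll start with what drives the signal. The two peptides activate platelets through PAR1 and PAR4, and activated αIIbβ3 then binds fibrinogen on the beads. RUC-4 blocks that final step. Ticagrelor removes only the reinforcement from released ADP at P2Y12, which matters most when stimulation is weak. Strong stimulation of both thrombin receptors largely bypasses it, which is why this channel serves as a reference in P2Y12 testing. I could allow a modest reduction at full ticagrelor effect, roughly 10 to 30%, but nothing near 90%. At 15 minutes, little oral ticagrelor has usually been absorbed, particularly during an infarct or after opioids.

What else touches the sample? Citrate lowers free magnesium as well as calcium, and RUC-4 binds by displacing magnesium from the receptor's ligand-binding site. I therefore expect it to look more potent in citrate, possibly by a few fold in IC50. That matters when translating the reading into inhibition in the circulation, but the inhibition is still caused by RUC-4, and the shift is shared by donors and patients if both are sampled into citrate.

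The vehicle is controlled for in the donors, and ten minutes should be ample for this small molecule to bind. The peptides act without generating thrombin, so heparin should matter little, and their strong stimulus also bypasses aspirin. The beads need enough platelets to agglutinate, so a clotted draw or abrupt thrombocytopenia could give a low reading in an individual, but hardly across the group.

I would interpret the 90% fall as predominantly RUC-4 blockade, with at most a small ticagrelor contribution. I would keep tubes and timing matched and describe the threshold as specific to citrated blood. Before equating it with a degree of inhibition in vivo, I would relate it to aggregometry in paired PPACK-anticoagulated samples.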